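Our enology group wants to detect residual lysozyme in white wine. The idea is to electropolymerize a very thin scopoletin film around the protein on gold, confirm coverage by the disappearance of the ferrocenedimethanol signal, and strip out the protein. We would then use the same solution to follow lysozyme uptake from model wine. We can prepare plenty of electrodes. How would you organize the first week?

Spend it finding out which redox probe reports uptake. Your coverage test describes a film that still contains protein. After stripping, a thin film can become open to a probe that it previously blocked, and a flat calibration could then lead you to discard a coating that binds perfectly well.

Begin by recording cyclic voltammograms of ferrocenedimethanol, ferricyanide and hexaammineruthenium on the bare gold. Coat half the electrodes with lysozyme present and half without it, and repeat the scans. Put both sets through the stripping treatment and scan again, calling each peak I₀.

Next, incubate some of each set in model wine containing lysozyme and the rest in model wine alone. Rinse, measure the peak I and calculate (I₀ − I)/I₀. The non-imprinted set shows how much signal comes from protein simply sticking, while the protein-free wine shows what acid and ethanol do to the film.

At the end of the week, take forward the probe whose response to lysozyme on imprinted gold is most clearly separated from both of those effects.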